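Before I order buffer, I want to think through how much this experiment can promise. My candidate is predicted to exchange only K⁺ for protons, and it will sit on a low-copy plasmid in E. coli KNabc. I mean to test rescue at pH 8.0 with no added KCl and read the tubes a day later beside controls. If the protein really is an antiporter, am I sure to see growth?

No, I can't count on it. The clean result is known for RDD and UmpAB in this host, and both carry Na⁺ as well. A K⁺-only protein might not rescue, nor might one with low affinity or weak expression. Rescue probably relies on the potassium in tryptone and yeast extract, which may be too little for mine.

The design is still the right start. Adding the customary 87 mM KCl would let negatives grow at pH 8.0, and compensating with pH 8.5 can suppress a true positive.

I'll use 100 mM HEPES–Tris with 1.0% tryptone and 0.5% yeast extract, without either chloride salt. The inoculum will be 1% of an OD600 1.0 starter grown at pH 7.0 without added KCl, followed by 24 hours at 37 °C. RDD should grow, while empty vector and the sodium control, Halomonas alkaliphila NhaD, should fail. All must grow at pH 7.0.

Growth would need confirming, and no growth would leave my question open. I'll book an everted vesicle assay with sodium-free KCl either way.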